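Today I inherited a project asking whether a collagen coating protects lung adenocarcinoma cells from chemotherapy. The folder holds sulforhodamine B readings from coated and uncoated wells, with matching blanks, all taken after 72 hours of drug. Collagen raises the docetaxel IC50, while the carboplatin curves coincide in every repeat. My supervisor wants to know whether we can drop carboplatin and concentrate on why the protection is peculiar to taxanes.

That decision rests entirely on an early negative result with a slow drug. Cells injured by carboplatin can arrest long before they die, and a protein stain would still count them. Substantial protection might therefore be invisible on day three. Every repeat would share this bias, and seeing a docetaxel effect tells me only that three days suits docetaxel.

What I need most is a 120-hour exposure beside the 72-hour one, in three independent experiments. I'll seed lightly enough for untreated wells to keep growing, fix a plate at dosing, and add lower concentrations because the IC50 will probably fall. Each surface gets normalized to its own untreated wells, giving a coated-to-uncoated IC50 ratio for each duration.

If a gap opens late, I'll use the dosing-day plate to check whether collagen merely changed growth rate, then confirm with colony formation after washout. If none opens, I'll report no detectable effect at either duration. Support for this masking is narrow and may not carry over to lung cells, but carboplatin stays until I've looked.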